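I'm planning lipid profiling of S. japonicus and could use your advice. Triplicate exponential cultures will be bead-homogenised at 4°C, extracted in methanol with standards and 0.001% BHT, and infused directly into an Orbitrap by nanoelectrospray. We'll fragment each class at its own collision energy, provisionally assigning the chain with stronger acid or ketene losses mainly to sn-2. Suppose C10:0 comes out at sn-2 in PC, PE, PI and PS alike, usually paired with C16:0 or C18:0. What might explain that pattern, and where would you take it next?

The obvious reading is that S. japonicus makes asymmetric phospholipids, with a long saturated chain at sn-1 and C10:0 at sn-2. Finding this in all four classes points to their shared precursor, phosphatidic acid. Fatty acid synthase probably releases C10:0-CoA, which a lysophosphatidic acid acyltransferase such as Slc1 places at sn-2. The mismatch in length loosens packing and could keep membranes fluid without oxygen-dependent desaturation, which suits a yeast that can grow anaerobically.

Could a rule developed for long chains put C10:0 in the wrong position? Chain length would have to reverse the positional preference in every class. Length and collision energy do affect the intensities of free carboxylate ions, but you are comparing acid and ketene losses, which depend mainly on the ester's position relative to the phosphate. Ten carbons leave that local chemistry much the same. Co-isolated positional isomers would pull the ratio towards equality, limiting any estimate of isomeric purity, but a clear, consistent preference still identifies the major form.

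I would next compare S. pombe, follow C10:0 species across temperature and oxygen levels, and look for the same pairing in phosphatidic acid. Swapping the fatty acid synthase genes and slc1 between species would then separate chain supply from acyltransferase selectivity. Your assignment of C10:0 mainly to sn-2 is a sound basis for that work.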